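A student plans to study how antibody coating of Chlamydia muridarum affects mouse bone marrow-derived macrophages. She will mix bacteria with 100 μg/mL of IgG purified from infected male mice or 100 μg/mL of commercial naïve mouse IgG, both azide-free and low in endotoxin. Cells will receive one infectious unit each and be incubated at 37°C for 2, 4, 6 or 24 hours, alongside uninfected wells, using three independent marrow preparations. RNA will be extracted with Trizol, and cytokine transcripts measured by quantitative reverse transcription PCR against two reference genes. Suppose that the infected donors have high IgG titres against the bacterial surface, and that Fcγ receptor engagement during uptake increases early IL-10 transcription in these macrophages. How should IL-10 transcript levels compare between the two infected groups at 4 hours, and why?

Both infected groups receive the same inoculum and IgG concentration, so stimulation by bacterial components and exposure to free IgG should largely cancel. The intended difference is that immune IgG clusters on the bacterial surface and cross-links Fcγ receptors, which free monomeric IgG does poorly.

That contrast would shrink if the bacteria captured IgG regardless of specificity, coating the control too. However, C. muridarum has no established IgG-binding protein comparable to staphylococcal protein A. To erase the difference, nonspecific or cross-reactive binding would have to approach the density of a high-titre specific coat, with the Fc regions exposed. Weak adsorption is unlikely to come close.

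The IgG preparations also differ in source, so their impurities need not cancel. Azide and endotoxin, the main candidates, are already controlled. Aggregates could engage Fcγ receptors, but the commercial IgG would need a substantial excess to mask the effect of coated bacteria, which is unlikely with properly handled material. Wells receiving each IgG alone would reveal any direct stimulation.

Finally, immune IgG may neutralize the bacteria, so equal inocula need not produce equal growth. That could matter at 24 hours. At 4 hours, little or no replication has occurred, and neutralized particles still supply both innate ligands and clustered Fc. Coating may also increase uptake, but that is part of the antibody's effect and should act in the same direction.

At 4 hours, IL-10 transcripts should therefore be higher with immune IgG than with naïve IgG, because Fcγ receptor cross-linking during uptake adds to the response to the bacteria themselves. The naïve IgG group will probably show a smaller rise over uninfected wells. The size of the difference cannot be predicted from the information given.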